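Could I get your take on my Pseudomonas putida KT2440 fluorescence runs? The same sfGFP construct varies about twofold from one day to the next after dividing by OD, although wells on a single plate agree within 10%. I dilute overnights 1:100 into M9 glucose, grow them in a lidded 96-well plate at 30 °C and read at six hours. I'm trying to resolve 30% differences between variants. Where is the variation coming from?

Most likely, your six-hour read catches the cells at a different growth stage each day. Overnights differ in density and time spent in stationary phase, which changes both the lag and the sfGFP carried over. Wells sharing an inoculum would still agree, as yours do.

Preculture in M9 glucose, dilute and regrow to mid-exponential phase, then start every well at an OD600 of 0.02. Read every 10 to 15 minutes with shaking, and take the slope of blanked fluorescence against blanked OD over a fixed exponential range.

Next I'd suspect the reader, since automatic gain alone can shift values twofold. Check your old files, fix the gain and include a fluorescein standard. Aeration and medium come after that. Keep the volume at 150 µL or less, fill the edge wells with water and use one batch of M9 with trace elements, because iron-starved KT2440 makes fluorescent pyoverdine.

To tell these apart, run one plate from overnights aged 14, 18 and 24 hours, each with and without regrowth, alongside a nonfluorescent control. If regrowth removes the spread, it's the inoculum. Fluorescein shifting between days implicates the reader, and a shifting control implicates background.

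Whatever the cause, normalise to a reference construct on every plate. With independent cultures on four or so days, 30% differences should be resolvable.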